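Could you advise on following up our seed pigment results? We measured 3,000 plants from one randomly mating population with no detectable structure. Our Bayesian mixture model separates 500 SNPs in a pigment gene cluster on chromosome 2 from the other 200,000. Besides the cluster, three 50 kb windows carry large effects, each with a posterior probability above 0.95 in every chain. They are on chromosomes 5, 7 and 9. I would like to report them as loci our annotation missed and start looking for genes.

Go ahead and report them. Outside effects can mislead when SNPs in linkage disequilibrium with annotated causal variants absorb their signal, usually as many tiny effects. Your strong signals lie on different chromosomes from the entire annotation, in an unstructured population, so they have no such route to borrow the cluster's effect. You need no calibration by simulation for this claim.

Give each window's position, effect and posterior support. Then define intervals from local linkage disequilibrium, list the genes within them, and test the leading variants in independent plants.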